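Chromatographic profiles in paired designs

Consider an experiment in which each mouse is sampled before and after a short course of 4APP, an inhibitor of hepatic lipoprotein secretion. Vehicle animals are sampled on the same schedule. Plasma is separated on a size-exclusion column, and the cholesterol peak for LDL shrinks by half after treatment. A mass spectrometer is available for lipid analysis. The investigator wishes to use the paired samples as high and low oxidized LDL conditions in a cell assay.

Peak area cannot establish these conditions, because the remaining LDL may become nearly twice as oxidized, leaving total exposure unchanged. Using plasma protected with EDTA and antioxidants, measure 8-isoprostane in the LDL fractions at equal protein concentrations. Multiply isoprostane per milligram of protein by milligrams of LDL protein per mL of original plasma. Label a sample "low" only when this product falls beyond analytical error and the changes in vehicle animals. Otherwise, oxidation itself must also be reduced. The offset is not widely characterized, so determine it for each regimen.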